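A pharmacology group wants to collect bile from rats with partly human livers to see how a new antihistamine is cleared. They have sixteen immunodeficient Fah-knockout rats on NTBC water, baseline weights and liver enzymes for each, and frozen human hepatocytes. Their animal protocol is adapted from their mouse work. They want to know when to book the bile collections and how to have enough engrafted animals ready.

**What most affects how many rats reach collection?**

The timing of NTBC rescue is critical. Mouse protocols wait for weight loss, but rat weight follows liver injury unreliably, and withdrawal can kill in about ten days. Even a continuous low dose is lethal within weeks, so injury needs a preset end date.

**What should the group do?**

Maintain 5 mg/L NTBC and give retrorsine, 30 mg/kg intraperitoneally, two weeks before infusing 2.5 million hepatocytes through the portal vein. From one week before infusion, keep alternating seven days at 0.2 mg/L with four at 5 mg/L. Rescue sick or wasting rats early, but never prolong the low phase, since nine-day phases can kill about half. Evidence is limited, so first check survival, enzymes and fibrosis over repeated cycles in a few untransplanted rats.

**When should collections be booked?**

Book provisionally for month seven and choose animals by serum human albumin. Good grafts may occupy roughly a third of the liver and some will stall, so bile will still reflect considerable rat metabolism.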